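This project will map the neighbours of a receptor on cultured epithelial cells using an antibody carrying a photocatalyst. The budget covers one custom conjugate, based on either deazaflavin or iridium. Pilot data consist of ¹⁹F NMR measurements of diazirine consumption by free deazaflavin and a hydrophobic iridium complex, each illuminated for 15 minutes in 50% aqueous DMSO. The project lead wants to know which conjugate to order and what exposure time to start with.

Both decisions will wait for measurements in buffer. Illuminated deazaflavin converts DMSO into dimethyl sulfone, accelerating its own destruction. The pilot could therefore steer us towards the wrong conjugate or an unnecessarily long exposure.

Media. Deazaflavin samples will contain 980 µL of phosphate-buffered saline (PBS) at pH 7.4, 10 µL of 10 mM diazirine and 10 µL of 1 mM catalyst. The two stocks supply the only DMSO, a tolerated 2%. Hydrophobic iridium will run at matching concentrations in 1:1 DMSO/water, and a water-soluble analogue will provide the direct comparison in PBS. Because the solvent penalty rests on little evidence and has no established threshold, we will also test both original catalysts in the opposite medium.

Exposure. Sealed vials will receive a 10-minute argon sparge to limit oxygen quenching, followed by 450 nm light for 1, 2, 5 or 15 minutes. Each condition will have a dark control.

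Quantification. After adding 100 µM 4-(trifluoromethyl)benzoic acid, we will integrate its ¹⁹F signal near −61.4 ppm and the diazirine near −64.2 ppm, checking for alcohol near −76.6 ppm. Percentage conversion equals 100 × (1 − R/R₀), with R and R₀ the diazirine-to-standard ratios in lit and dark samples.

Plateaus. Any stalled reaction will be examined for loss of catalyst absorbance and a dimethyl sulfone ¹H signal near 3.1 ppm before being scored as weak activation.

Purchase. PBS results will determine the shortlist, and protein labelling in aerated buffer will determine the order. Water-soluble iridium can label more strongly even when both catalysts consume all the probe. Any later intracellular application will also require tests of toxicity and tolerance of 10 mM glutathione.

Starting time. The chosen catalyst's PBS time course will set the range of exposures for the aerated labelling test. The shortest exposure giving adequate labelling will then be rechecked with the conjugate on cells.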